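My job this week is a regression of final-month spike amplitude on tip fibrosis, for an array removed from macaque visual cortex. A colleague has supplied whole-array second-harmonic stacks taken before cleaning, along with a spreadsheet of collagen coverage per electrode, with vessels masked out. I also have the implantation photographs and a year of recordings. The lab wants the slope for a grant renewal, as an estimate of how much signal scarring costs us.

The slope is only meaningful if that column measures scar. Pia torn off at explantation can land on the tips, and its collagen survives vessel masking. Electrodes that recorded well would then count as heavily fibrotic, possibly hiding a real relationship.

I will return to the unmasked stacks, trace the vessels facing the tips, and mirror them onto the pre-insertion photograph, positioning the grid from the placement photograph. Coinciding paths indicate native pia. Since the technique is barely tested, I will verify that displaced and rotated alignments do worse.

For matched electrodes, large spikes continuing into late sessions would support pia moving at removal. Poor recordings would leave failed penetration or gradual lifting possible. Amplitude is also my outcome, so tissue labels must come from the images alone.

I will recode coverage as pial, probably fibrotic (cellular collagen extending from the base, without clear vessels) or unresolved. Then I can fit with pia removed from the fibrosis score, with and without unresolved electrodes, noting that pia may conceal scar. If little probable fibrosis remains, this array cannot supply the slope.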